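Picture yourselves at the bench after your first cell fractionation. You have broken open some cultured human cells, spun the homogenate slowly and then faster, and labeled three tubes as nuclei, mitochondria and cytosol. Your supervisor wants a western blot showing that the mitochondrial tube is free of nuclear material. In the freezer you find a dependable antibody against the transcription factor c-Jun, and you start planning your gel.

Suppose that antibody lights up your mitochondrial lane. What have you learned? Perhaps you broke some nuclei. But in certain human cells, such as HepG2, c-Jun and its relative Jun-D also live in mitochondria, where they bind the DNA. You could spin all afternoon, lose much of your sample and still have the band. Nor can you allow for a normal amount, because that amount has not been established.

So the decision that matters most comes before the gel. Get an antibody to histone H3, part of the structure of nuclear chromatin. Don't just grab another transcription factor, since STAT3, CREB, RelA, MEF2D, the glucocorticoid receptor and estrogen receptor beta have all been reported in mitochondria.

Now for the practical work. Bring down the nuclei at roughly 720 × g for seven minutes. Lift off just the top 70% of the liquid, and spin that at 10,000 × g for twelve minutes to get your mitochondria. Give each lane the same amount of protein, 15 to 20 micrograms. H3 is small, around 17 kilodaltons, so stop while the dye is still on the gel and choose a 0.2 micron membrane. Probe for H3, for VDAC1 to follow mitochondria, and for tubulin to follow cytosol.

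Read the nuclear lane first. Unless H3 is strong there, an empty lane proves nothing. Then look at your mitochondria. You want enriched VDAC1, very little tubulin, and hardly any H3 even when you expose for a long time. If you see that, keep the sample, with or without c-Jun. If H3 is plain to see, repeat the slow spin or be gentler with the homogenizer.

Remember the limits. We know about this behavior in few cell types, so test any alternative marker beside H3 in yours. You haven't ruled out endoplasmic reticulum or other organelles. And proving that a protein lives in mitochondria takes independent evidence, such as immunogold labeling with a secondary-only control.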